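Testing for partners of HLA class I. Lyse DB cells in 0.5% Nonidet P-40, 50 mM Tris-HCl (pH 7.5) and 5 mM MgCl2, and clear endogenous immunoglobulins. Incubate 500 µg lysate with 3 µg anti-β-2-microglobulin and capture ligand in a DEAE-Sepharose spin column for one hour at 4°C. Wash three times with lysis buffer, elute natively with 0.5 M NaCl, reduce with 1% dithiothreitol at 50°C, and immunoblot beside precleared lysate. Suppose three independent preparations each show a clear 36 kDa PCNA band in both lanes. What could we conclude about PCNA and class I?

Your readout depends on PCNA staying on the column only when the antibody holds it there, so consider what the resin binds by itself. DEAE-Sepharose is an anion exchanger, and PCNA is strongly acidic, with a pI of about 4.6. At pH 7.5, in a buffer with no added NaCl, free PCNA should bind well. Washing in that same buffer will leave it in place, and 0.5 M NaCl will release it. You are essentially following a chromatographic purification step for PCNA.

This is unlikely to be a faint background. PCNA is abundant in proliferating lymphoma cells, and retaining even a few percent from 500 µg of lysate could give a clear band. Clearing immunoglobulins does not prevent it, and three preparations would reproduce it faithfully.

You can conclude that the lysate contains PCNA and that the column retains it, but nothing for or against association with class I. I would expect the band even without anti-β-2-microglobulin. Run no-antibody and isotype columns to check, then repeat on protein A/G beads in about 150 mM NaCl, blotting for class I heavy chain too. PCNA enrichment over isotype there, ideally with a reciprocal pull-down, would support an association.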